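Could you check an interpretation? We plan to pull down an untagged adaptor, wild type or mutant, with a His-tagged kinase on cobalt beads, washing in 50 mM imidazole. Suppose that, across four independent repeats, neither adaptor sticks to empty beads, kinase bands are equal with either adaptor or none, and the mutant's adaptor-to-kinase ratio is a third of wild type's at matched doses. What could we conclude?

Your denominator goes through the experiment along with your signal, and a reference that responds to the effect under study can cancel some of it. In stringently washed pull-downs, this happens when more bait stays on the beads with a partner bound. Wild type then gets the larger divisor, flattering the mutant.

That requires bait recovery to vary with prey, however, and yours would match the kinase-only lane throughout. Division would remove only handling scatter.

So divide by recovered kinase as usual, and conclude that the mutation cuts the amount of adaptor pulled down to about a third under these conditions.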